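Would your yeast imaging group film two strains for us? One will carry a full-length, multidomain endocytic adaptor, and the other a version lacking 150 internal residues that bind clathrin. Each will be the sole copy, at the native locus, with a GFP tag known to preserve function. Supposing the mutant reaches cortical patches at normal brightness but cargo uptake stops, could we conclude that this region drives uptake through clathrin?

We'd be glad to, and tag interference, the customary worry, is covered by your validated fusion.

The inference, though, pins a defect on the contents of a wide gap. Closing such a gap can cripple the parts left on either side, while remote parts carry on. Your adaptor might reach patches normally yet have a disabled uptake element beside the junction, leaving clathrin wrongly credited. That is only a suspicion for this protein, but the films alone would justify no more than "inactive in uptake".

To settle it, send us strains with 10- to 25-residue deletions covering the whole interval and both flanks, plus truncations from each end. Uptake by a fragment lacking the interval would show that it isn't essential. For small deletions that block uptake, add equal-length unrelated replacements. Rescue would suggest a spacer for uptake, with other functions needing separate tests. Try clathrin-contact mutations only if the mapped sequence coincides with its binding sites.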